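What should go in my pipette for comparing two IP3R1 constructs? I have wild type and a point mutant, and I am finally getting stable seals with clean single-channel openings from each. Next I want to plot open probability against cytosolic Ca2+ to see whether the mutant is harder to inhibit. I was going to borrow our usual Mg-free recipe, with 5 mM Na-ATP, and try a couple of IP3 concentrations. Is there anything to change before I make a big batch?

Best answer: Yes, make the main batch with 100 µM Na-ATP and 1 µM IP3, still Mg-free. Keep your usual recipe as a second condition.

Free ATP adjusts how this channel responds to Ca2+, with an EC50 around 150 µM. Your recipe is some thirty times that and far above cytosolic free ATP. Under those conditions a real inhibition defect can vanish entirely, at low and high IP3 alike, so your plan could give you the same false negative twice.

Try 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+. Don't skip the top three, because lower ATP shifts the curve rightward, though its height barely changes. Go higher if wild type hasn't declined, and replicate most heavily along that decline. Since ATP binds Ca2+ but buffers it poorly at 100 µM, include a suitable chelator, then recalculate and measure free Ca2+ for each recipe.

If the mutant activates normally but stays more active at high Ca2+, confirm that at 10 µM IP3. Masking is only documented for one site, so running both ATP levels is how you learn whether it affects yours.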